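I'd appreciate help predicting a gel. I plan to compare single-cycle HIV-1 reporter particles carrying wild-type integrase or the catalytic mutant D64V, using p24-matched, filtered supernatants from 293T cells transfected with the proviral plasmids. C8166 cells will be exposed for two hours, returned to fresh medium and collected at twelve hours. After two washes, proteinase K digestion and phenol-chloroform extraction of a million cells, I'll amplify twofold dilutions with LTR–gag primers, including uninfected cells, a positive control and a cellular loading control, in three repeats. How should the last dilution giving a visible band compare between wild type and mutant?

The last visible band should fall at about the same dilution for both, usually within one twofold step.

D64V disables integration but leaves entry and reverse transcription essentially intact. Your LTR–gag primers detect late reverse transcription products whether or not they have integrated, and at twelve hours most viral DNA is still unintegrated even with wild type. The mutant's DNA will not yet have been appreciably lost through decay or cell division, so matched p24 should give similar amounts of template.

Transfection plasmid also carries this sequence, passes through filters and can survive washing, so it may contribute to the bands. However, stocks prepared in parallel should carry broadly similar amounts, so I would still predict matching endpoints. It matters if you then use that match as evidence of normal reverse transcription, because uninfected cells cannot reveal carryover. For that claim, treat the stocks with DNase and check that a reverse transcriptase inhibitor removes most of the signal.

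Expect blank uninfected lanes and matching loading controls alongside the two similar dilution series.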